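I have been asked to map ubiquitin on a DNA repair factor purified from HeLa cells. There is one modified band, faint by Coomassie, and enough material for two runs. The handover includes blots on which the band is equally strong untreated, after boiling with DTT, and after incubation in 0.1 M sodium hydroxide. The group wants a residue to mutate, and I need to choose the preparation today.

How well ubiquitin's diglycine remnant survives preparation depends on the bond holding it. On cysteine, serine or threonine, some can be lost to heat and long alkaline digestion, although abundant conjugates can remain identifiable. If this faint band were linked that way, I would denature at room temperature, test my handling with a charged E2 and its serine mutant, and consider a short acidic digest.

The blots settle that question, though. DTT would have cleaved a thioester, and sodium hydroxide would have cleaved an oxyester. Neither weakened the band, so I am dealing with an amide, most probably on lysine. Ester standards would tell me nothing useful here.

I will boil in reducing buffer, run the gel and digest overnight with trypsin as usual. I will alkylate with chloroacetamide, because iodoacetamide is more prone to adducts that imitate diglycine. Then I will search for 114.0429 Da on lysine and the protein amino terminus, allow missed cleavages, and check precursor accuracy and flanking fragments before recommending a mutation.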